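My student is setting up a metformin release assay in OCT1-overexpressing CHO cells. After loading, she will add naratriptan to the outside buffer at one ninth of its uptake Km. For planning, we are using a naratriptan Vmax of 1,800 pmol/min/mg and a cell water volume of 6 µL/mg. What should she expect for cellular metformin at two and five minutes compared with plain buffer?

She should be prepared for substantially more metformin to remain. It is tempting to take 10% external occupancy and predict a little trans-stimulation, but consider what enters the cells.

Influx is Vmax × S/(Km + S), or 180 pmol/min/mg with your numbers. Dividing by 6 µL/mg gives up to 30 µM naratriptan after one minute. The uptake Km cannot tell you what that does at the inner face, and an unchanged metformin uptake assay would not settle it either.

Where a second substrate inhibits OCT1 efflux, retention can be roughly twofold by two minutes and stay near that ratio. This has not been established for your pair, which might exchange faster or not interact, and blockade from inside remains a hypothesis.

Have her load for 60 minutes, wash twice, and compare both conditions at 0, 20 and 40 seconds and 2, 5 and 10 minutes. She should include empty-vector cells and assay cellular naratriptan. Check the buffer curve first, because doubling is only possible once controls have lost at least half their metformin.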